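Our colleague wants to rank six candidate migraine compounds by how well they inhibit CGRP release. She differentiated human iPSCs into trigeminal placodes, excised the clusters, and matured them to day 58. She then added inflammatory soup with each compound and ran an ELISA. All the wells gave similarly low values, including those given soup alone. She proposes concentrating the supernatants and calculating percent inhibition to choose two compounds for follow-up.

An inhibition signal arises only when peptidergic neurons release extra CGRP in response to soup and a drug reduces that increase. Here there is no increase to reduce. Excision left behind the surrounding flat cells, which apparently sustain peptidergic fate, so the neurons have probably stopped making CGRP. Concentrating their medium cannot produce a valid ranking.

She should start again and passage the whole culture around day 15, using Accutase to obtain single cells. These go onto Matrigel, unsorted, at 200,000 cells/cm² in medium with forskolin (2 µM), N2, B27 lacking vitamin A, BDNF (20 ng/mL) and ascorbic acid (0.2 mM).

Because the protocol is not widely validated, she should qualify the batch once it reaches day 55. With forskolin matched, 24 hours of soup should give roughly three to five times vehicle release. Sumatriptan at 10 µM, added an hour ahead and kept present, should blunt that rise. Only then should she rank compounds using percent inhibition = 100 × (soup − soup with compound)/(soup − vehicle).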